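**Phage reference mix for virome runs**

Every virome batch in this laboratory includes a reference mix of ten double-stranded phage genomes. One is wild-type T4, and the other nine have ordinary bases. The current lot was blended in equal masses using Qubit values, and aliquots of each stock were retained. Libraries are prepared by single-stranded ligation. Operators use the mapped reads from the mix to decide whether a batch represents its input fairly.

1. Expect T4 to exceed its nominal 10%, typically by two to three and a half times. Qubit apparently under-reads its glucosylated, hydroxymethylated DNA about threefold, so the lot contains a surplus.
2. Confirm the library chemistry. Single-stranded ligation recovers that surplus fairly well. Tagmentation recovers less, and multiple displacement amplification loses nearly all T4, so these targets do not suit either.
3. Purify the retained stocks and measure them by both absorbance and Qubit. Purity matters because RNA and free nucleotides also absorb.
4. Divide each absorbance-to-Qubit concentration ratio by the typical ratio of the ordinary stocks to obtain k. This cancels the assays' usual disagreement.
5. Set each target to k × m divided by the sum of all k × m, where m is the Qubit mass. With T4 at k = 3, the targets are 25% for T4 and about 8.3% for each other genome.
6. Do not reject a batch for matching this excess, which points to quantification error. Allow some shortfall too, since supporting data are sparse and a library penalty may remain.
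7. Blend future lots from clean stocks by absorbance, and omit the correction for those lots.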